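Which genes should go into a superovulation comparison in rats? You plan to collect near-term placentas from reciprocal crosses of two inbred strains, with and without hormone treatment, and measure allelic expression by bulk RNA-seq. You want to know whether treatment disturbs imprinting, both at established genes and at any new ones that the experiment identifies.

Check new maternal autosomal calls before testing treatment. In late mouse placenta, strong maternal bias survives correction against bulk maternal tissue in some genes expressed by maternal cells near invasive trophoblast, most likely through contamination. Rats also have invasive placentas, which is reason to look for the same problem. A shift in maternal cell content could otherwise be read as altered imprinting.

Score each gene as one strain's allele fraction when maternally inherited minus that when paternally inherited. Subtract the contaminating fraction, estimated from genes expected to be 1:1, multiplied by the gene's genotype-matched maternal-to-fetal expression ratio. Filters developed in mice have yet to prove themselves here, so inspect what passes.

Compare the parental split of new and validated calls, and consult stage-matched spatial or single-cell data. Balanced calls absent from maternal cells can go to standard validation. Otherwise, leave the new maternal calls unresolved. For an essential gene, try purified trophoblast and require the bias to persist there.

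List the unresolved genes separately and test superovulation without them.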